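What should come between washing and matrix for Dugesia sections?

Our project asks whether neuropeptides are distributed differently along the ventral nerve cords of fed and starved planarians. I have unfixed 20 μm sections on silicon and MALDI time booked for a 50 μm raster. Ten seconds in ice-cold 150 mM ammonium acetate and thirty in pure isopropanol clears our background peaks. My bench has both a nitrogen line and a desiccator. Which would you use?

Use a critical point dryer instead, and load the chips while they are still wet with isopropanol. Both of your bench options can fracture rinsed planarian tissue, and a broken nerve cord could pass for an effect of starvation. Surface tension in the emptying pores is probably responsible, so gentler evaporation won't solve it. Supercritical CO₂ has no liquid surface to do the pulling.

Do your washes beside the machine and immediately cover the chips with about 10 ml of isopropanol in its chamber. Feed in bone-dry liquid CO₂ for 90 s slowly and 30 s normally. Purge for at least 4 min, until the alcohol is gone, then spend 4 min above 1200 psi and 31 °C. Keep the chamber warm during a slow bleed to 550 psi, vent, and proceed to matrix.

Expect fewer cracks, with neuropeptides still detectable and in place, although pieces can still be lost. The improvement hasn't been quantified, so take before-and-after photographs in both feeding groups and verify that known peptides land on the ganglia.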